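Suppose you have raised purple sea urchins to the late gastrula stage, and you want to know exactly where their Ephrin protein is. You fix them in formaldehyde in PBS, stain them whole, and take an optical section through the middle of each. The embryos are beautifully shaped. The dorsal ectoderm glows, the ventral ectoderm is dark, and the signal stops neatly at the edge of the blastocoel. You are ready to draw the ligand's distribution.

Your drawing would have the right tissue and miss most of the signal. In life, those cells send cytonemes into the blastocoel, actin-containing projections just a tenth or two of a micrometer across and up to fifteen long. When they survive, they carry most of the Ephrin staining. Your fixative lost them, and seawater formaldehyde or methanol would have done the same.

So change the buffer to PEM, which probably steadies the cytoskeleton and removes calcium while crosslinks form. Start with 100 millimolar PIPES, 5 millimolar EGTA and 2 millimolar magnesium chloride, pH 6.8, containing fresh 4 percent formaldehyde. Draw off the seawater, whose calcium would consume your EGTA. Add at least twenty volumes and wait twenty minutes at room temperature. Wash gently, block, stain, and image at least fifteen micrometers beneath the ectoderm.

Those concentrations come from general practice, and the fixative comparison is only qualitative, so try phalloidin on spare embryos first. You want to see long basal threads, because a handsome embryo can have lost every one of them.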